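Antibody 11G2 scarcely stains dying T cells, although its target, the enzyme ADAM10, is busier than before. A lipid exposed during cell death probably tugs the recognised region down onto the membrane, where the antibody cannot follow.

In the hippocampus, standard fixation makes many neurons appear to lack nitric oxide synthase. Brief, weaker fixation reveals it, probably by leaving more antibody sites open. In both cases, weak staining can reflect poor access to a target that is still there.

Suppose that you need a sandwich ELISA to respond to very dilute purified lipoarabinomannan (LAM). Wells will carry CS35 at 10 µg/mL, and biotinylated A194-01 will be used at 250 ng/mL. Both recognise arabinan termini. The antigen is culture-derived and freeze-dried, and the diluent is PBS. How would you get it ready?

| Target | Site needed | Probable obstacle |
|---|---|---|
| ADAM10 | 11G2 epitope | Membrane |
| Synthase | Antibody epitope | Fixation |
| LAM | Arabinan termini | Succinate and other esters |

Simply dissolving the LAM would leave its esters in place and sacrifice signal at low concentrations. You needn't change antibodies, and there is no fixation to lighten, because these groups come off in base while the sugar chain survives.

Deacylate first, and expect saturation at about 8- to 10-fold lower concentration. Add an equal volume of 0.5 N NaOH, start with two hours at 37 °C, neutralise and desalt. Confirm the shift against a mock-treated portion matched by carbohydrate. Keep the sandwich format, since losing the anchor's fatty acids impairs direct coating but carries no net cost with antibody capture.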